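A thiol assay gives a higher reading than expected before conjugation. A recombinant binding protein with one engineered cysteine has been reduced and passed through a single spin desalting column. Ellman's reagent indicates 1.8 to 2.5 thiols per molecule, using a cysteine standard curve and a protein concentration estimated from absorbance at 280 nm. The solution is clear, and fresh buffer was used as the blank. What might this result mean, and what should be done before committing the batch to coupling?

The likeliest cause is reducing agent carried through the single spin column. DTT and TCEP both react with Ellman's reagent, and just 0.5% carryover from 5 mM adds one apparent thiol to a 50 µM protein. Either can also consume maleimide.

Work through these checks on an aliquot:

1. Desalt again, staying within the column's recommended load, and remeasure both thiol and protein. A fall towards one confirms carryover. Reducing buffer without protein, passed through an identical column, reveals what a fresh buffer blank misses.
2. If the ratio stays high and the protein has native disulfides, some may have opened. Cap with N-ethylmaleimide and count additions by intact mass. Reduce more gently next time, starting with two to five equivalents of TCEP for 30 minutes at room temperature. Mild reoxidation with dehydroascorbic acid may rescue this batch.
3. Check the calculation. Oxidised cysteine standards inflate the result, so make them fresh or use 14,150 per molar per centimetre at 412 nm. Confirm that the A280 coefficient matches your construct.

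Apply the successful fix to the batch and proceed at roughly 0.8 to 1.1 thiols per molecule, ideally after a small trial coupling shows mainly single addition. Keep the protein cold at pH 6.5 to 7 with 1 mM EDTA and couple promptly, because the cysteine reoxidises once the reductant is gone.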